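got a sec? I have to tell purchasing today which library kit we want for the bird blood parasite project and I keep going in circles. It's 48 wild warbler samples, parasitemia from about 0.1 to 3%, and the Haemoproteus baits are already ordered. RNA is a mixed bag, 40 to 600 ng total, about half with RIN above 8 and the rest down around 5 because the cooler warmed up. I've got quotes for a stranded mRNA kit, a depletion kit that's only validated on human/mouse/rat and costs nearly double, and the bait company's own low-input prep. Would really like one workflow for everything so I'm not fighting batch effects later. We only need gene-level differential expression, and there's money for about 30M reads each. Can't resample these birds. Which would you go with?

I'd go with the bait company's low-input prep for all 48, provided it is stranded and uses random priming on total RNA. Poly(A) selection would give your RIN 5 samples a 3' bias, and the depletion kit costs more for uncertain performance in birds. The tradeoff is that rRNA can survive eukaryotic capture from total RNA, so budget for only 20 to 30% of parasite-mapped reads being countable, with your lightest infections at the low end. This doesn't hold everywhere, so check it in a pilot.

Before ordering, ask the company to confirm that the prep handles 40 ng at RIN 5 and that your baits exclude rRNA, though that may not prevent carryover. Get unique dual indexes, matching blockers, UMIs if offered, and about ten spare reactions.

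Then I'd run it this way:

1. DNase treat if you haven't, since nucleated red cells carry plenty of DNA. Requantify and check DV200, where above 50% is comfortable.
2. Pilot four samples with RNA to spare, covering high and low RIN and parasitemia. Map to bird and parasite together and measure the parasite, coding and rRNA fractions, keeping multimappers so rRNA isn't hidden.
3. Use a common input, around 20 to 25 ng if supported, leaving most birds a second attempt. If the pilot shows poor complexity at 0.1%, raise the input wherever you can. Shorten fragmentation for degraded RNA as the protocol directs.
4. Balance your comparison groups and RIN across prep batches.
5. Capture in pools of four to eight with similar parasitemia, so heavy infections don't take all the reads. Mix comparison groups within pools and save some uncaptured library.
6. Sequence at 2 x 100 or similar. Your 30M reads may be tight at 0.1%, so allocate depth as desired counts / (parasite-mapped fraction x coding fraction), allowing for duplicates. You can include RNA quality and batch in the model.

If their prep turns out to be oligo(dT) primed, get a stranded, random-primed kit intended for degraded RNA instead. Depletion is worth revisiting if rRNA dominates the pilot or you also want host expression, but with probes that match your birds and parasite.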